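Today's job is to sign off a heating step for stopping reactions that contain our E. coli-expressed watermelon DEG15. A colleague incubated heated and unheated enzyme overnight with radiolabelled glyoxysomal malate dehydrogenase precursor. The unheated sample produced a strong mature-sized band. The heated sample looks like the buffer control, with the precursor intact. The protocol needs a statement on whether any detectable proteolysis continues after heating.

The claim I have to sign concerns leftover proteolysis of any kind, and that makes this substrate a sensible choice. I know it misleads when its cleavage in a tube is offered as proof of native PTS2 processing, because general proteases generate the same mature band. For that claim I would require thiolase and citrate synthase precursors. Nothing about a stop step depends on specificity, however, and an easily cleaved junction helps me detect surviving activity.

So I will read the gel in the normal way. The unheated lane establishes that the enzyme was active and the substrate was cleavable. I will confirm that both tubes received the same amount of enzyme, compare precursor intensity in the heated and buffer lanes, and look at a longer exposure for faint product. I will also make sure that overnight covers the time our stopped samples usually wait.

If those routine checks hold, I will approve the step and write that heating leaves no detectable proteolysis of this substrate under our incubation conditions.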